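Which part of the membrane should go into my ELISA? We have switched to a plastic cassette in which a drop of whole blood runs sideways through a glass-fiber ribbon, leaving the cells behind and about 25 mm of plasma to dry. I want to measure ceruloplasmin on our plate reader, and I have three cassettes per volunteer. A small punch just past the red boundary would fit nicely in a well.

Throw away the first 5 mm past the red boundary, and elute one full-width piece running from 5 to 20 mm. Your proposed punch sits where protein yield per area can be nearly double that of the remaining plasma, whichever instrument reads the extract. Yield keeps sliding gently farther out, so always cut at identical distances.

Assay total protein too. If replicates shift as a whole, multiply each result by (mean replicate total protein / that ribbon's total protein), keeping the originals.

These distances rest on limited evidence, so check consecutive 5 mm sections from your cassette first.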